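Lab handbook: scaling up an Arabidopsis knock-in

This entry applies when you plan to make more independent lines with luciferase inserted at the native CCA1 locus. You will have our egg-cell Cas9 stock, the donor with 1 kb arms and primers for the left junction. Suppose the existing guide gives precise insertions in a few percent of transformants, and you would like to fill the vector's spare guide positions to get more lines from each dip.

The telling detail is that one guide already works well. At Arabidopsis ROS1, where that is also true, three or four cassettes bring a severalfold drop in precise insertions while junction positives remain frequent.

1. Retain the single-cassette vector as the default, because filling the spare positions may cost you lines.
2. Build a three-cassette version of the same guide for comparison. The drop is known from ROS1 and labs report mixed results, so CCA1 needs its own check.
3. Dip both together, using the same donor and Cas9 stock, so that neither confounds cassette number.
4. Select several hundred T1 plants each. Take more if precise events run below a few percent, since small counts rank constructs unreliably.
5. Use left-junction PCR only to shortlist plants, because it cannot vouch for the other end.
6. Amplify shortlisted plants with primers outside both arms. This is the decisive step, as only a correct full-length allele counts as precise.
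7. Scale up the construct with more precise plants per transformant, since those are the plants you can use.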